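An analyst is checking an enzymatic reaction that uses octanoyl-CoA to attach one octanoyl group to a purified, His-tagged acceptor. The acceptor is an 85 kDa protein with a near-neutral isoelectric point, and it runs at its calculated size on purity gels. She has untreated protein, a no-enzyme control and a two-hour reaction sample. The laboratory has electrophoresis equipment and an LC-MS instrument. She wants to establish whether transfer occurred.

She should measure the intact mass by LC-MS, as is usual for a small modification.

Question 1. Why is a routine SDS gel unlikely to help?

Answer. The group adds 126 Da to 85,000 Da, or about 0.15%. A difference of that size is far below the resolution of an ordinary gel, so a single unchanged band would say nothing about transfer.

Question 2. When does that reasoning fail, and does it fail here?

Answer. It can fail for small acidic proteins, which bind SDS poorly and migrate anomalously. His-tagged E. coli GcvH, for example, drops to a visibly lower position on 12% SDS-PAGE after octanoylation. Her acceptor is large, near neutral and normal in its migration, so she has no such reason to expect a shift.

Question 3. How should she make the measurement?

Answer. She should acidify and desalt all three samples, acquire their spectra under the same conditions, and deconvolute them. A species 126 Da heavier than the untreated protein, present in the reaction and absent from both controls, demonstrates transfer.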